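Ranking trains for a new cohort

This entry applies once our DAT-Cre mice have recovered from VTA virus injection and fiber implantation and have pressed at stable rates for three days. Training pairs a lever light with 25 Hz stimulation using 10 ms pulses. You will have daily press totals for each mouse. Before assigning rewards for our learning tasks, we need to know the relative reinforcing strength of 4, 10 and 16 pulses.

Compare trains with a lockout starting at 1 s from train offset, because instant re-arming can leave them all at the mouse's maximum rate.

1. Switch off the lever light, since cues can maintain responding.
2. Pilot the lockout, because results vary across labs. Three seconds can depress all pressing in mice, though rats can bridge 20 s. Increase it if nothing drops, and decrease it if everything does.
3. Run one train per session through 10-minute blocks at 0, 1, 3, 10 and 0 s. The closing block checks for fatigue.
4. Record unrewarded presses during trains and lockouts separately, to check that differences extend beyond stimulation.
5. Use each block's last five minutes, when rates have adjusted. Test the within-subject train-by-lockout interaction on square-rooted press counts, since trains earned are capped by the schedule.
6. Calculate that cap as 300/(D + lockout), where D = (pulses − 1)/frequency + pulse width, in seconds. Shorter trains are more available, so availability cannot explain their lower rates.
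7. Pilot ratios of 5–10 too. They can separate frequencies in rats, but heavier requirements can extinguish pressing.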